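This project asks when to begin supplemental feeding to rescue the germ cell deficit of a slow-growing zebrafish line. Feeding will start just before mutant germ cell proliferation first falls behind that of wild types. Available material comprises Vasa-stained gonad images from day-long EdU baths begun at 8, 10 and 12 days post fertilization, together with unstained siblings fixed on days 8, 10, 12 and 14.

Onset will be determined from phospho-histone H3 (pHH3), because EdU baths can miss dividing germ cells despite strong somatic labeling, hiding any lag. We will stain stage-matched siblings for Vasa and tyramide-amplified pHH3, accepting signal throughout the nucleus as positive. Each gonad's relative index will be 100 × positive germ cells / total germ cells.

Feeding will precede the earliest deficit in this index. Since laboratories report mixed experience, we will verify that deficit against germ cell totals, which may diverge about two days later. Zero labeling alongside rising totals will count as assay failure.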